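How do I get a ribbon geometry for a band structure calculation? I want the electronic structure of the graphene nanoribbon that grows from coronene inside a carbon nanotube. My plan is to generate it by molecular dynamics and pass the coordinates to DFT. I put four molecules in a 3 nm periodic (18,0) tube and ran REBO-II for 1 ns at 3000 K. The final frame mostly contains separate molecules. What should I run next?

Raise β in the C–H attraction, B·exp(−βr), from 1.4344 to about 1.54 Å⁻¹, and leave every hydrogen in the cell. This lowers the bond energy from 4.53 to about 3.8 eV.

At present, bound hydrogen blocks fusion, and extra heat would destabilize the tube. However, hydrogen also caps the edges that keep a ribbon flat. Delete it, or weaken its bond by 1 eV or more, and you may end up calculating the electronic structure of a cage.

Keep the tube flexible, with wall–guest carbon Lennard-Jones terms (ε = 0.00284 eV, σ = 3.4 Å). Using NVT, 0.1 fs steps and 0.01 ps damping, heat at 100 K/ps to 3000 K, hold for 1 ns and minimize.

Try β from 1.50 to 1.57 in 0.01 increments. Send DFT a hexagon-rich product whose atoms average about 0.6–0.8 Å from their best-fit plane, with roughly 0.3 bound hydrogens per carbon. Hydrogen-rich fragments call for higher β, and bare, curled carbon calls for lower β.

Packing sensitivity is untested, so compare several starts. These tuned geometries are only candidates for the real ribbon.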